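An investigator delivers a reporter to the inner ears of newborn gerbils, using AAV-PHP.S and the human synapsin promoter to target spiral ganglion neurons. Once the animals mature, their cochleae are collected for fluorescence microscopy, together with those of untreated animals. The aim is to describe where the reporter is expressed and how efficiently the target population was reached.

Expression depends on both vector exposure and promoter activity. A promoter that favours neurons can still work elsewhere, perhaps especially at high dose. Here, most inner hair cells may express, although evidence across doses and vectors is thin. Specificity must be measured.

Suppose a fraction p of hair cells is labelled. If n are sampled independently, the chance of seeing none is (1 − p)ⁿ. A negative observation thus gains weight as n grows.

For cell spacing d and visible row length L, n is approximately L/d. A thin mid-modiolar section crosses the row, making L barely the section thickness. A perpendicular section follows its arc, making L much longer.

Accordingly, cut decalcified cochleae at about 220 µm perpendicular to the modiolus, retaining each turn's row and associated neurons. Immunolabel the reporter, calretinin and parvalbumin, clear, and acquire confocal stacks. Estimate p as the fraction of inner hair cells brighter than mean non-neural background plus two standard deviations. Count neurons alongside them, and compare both populations' densities with untreated ears, because fractions describe only survivors.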